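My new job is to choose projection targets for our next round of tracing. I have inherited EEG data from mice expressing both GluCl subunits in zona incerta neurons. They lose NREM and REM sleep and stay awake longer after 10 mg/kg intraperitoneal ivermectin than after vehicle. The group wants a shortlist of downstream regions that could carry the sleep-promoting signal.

Most people would start ranking projections, but I have no established sleep signal to trace. Ivermectin alone can cause this pattern at 10 mg/kg. I'll first try 5 mg/kg, checking that it silences the cells and spares sleep in β-only mice, which lack functional channels. Both checks matter because dosing evidence is sparse, and 2.5 mg/kg may be ineffective. Then I'll subtract the controls' ivermectin-minus-vehicle change from the two-subunit animals' change. The shortlist waits until that difference shows what these neurons do.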